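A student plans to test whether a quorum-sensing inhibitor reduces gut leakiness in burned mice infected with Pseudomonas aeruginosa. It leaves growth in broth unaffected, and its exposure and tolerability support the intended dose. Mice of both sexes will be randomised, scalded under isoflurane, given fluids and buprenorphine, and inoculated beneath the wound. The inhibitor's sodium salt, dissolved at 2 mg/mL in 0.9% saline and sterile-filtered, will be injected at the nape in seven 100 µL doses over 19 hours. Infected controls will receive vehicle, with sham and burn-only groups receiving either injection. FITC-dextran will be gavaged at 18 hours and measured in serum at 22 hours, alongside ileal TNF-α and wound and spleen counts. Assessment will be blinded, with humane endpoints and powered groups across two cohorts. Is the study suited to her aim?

The first thing I want to check is whether the injections could change gut leakiness by themselves. Seven doses add 0.7 mL of fluid, which matters to a burned mouse because resuscitation affects gut perfusion. However, controls receive the same vehicle, so volume and handling are matched. The salt at 2 mg/mL should add only roughly 10 to 20 milliosmoles per litre for a typical small molecule, which is minor beside saline. Injecting at the nape avoids delivering it directly to the gut or the inoculum, and exposure and tolerability are already supported.

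Next I wonder about the tracer. Four hours after gavage is a reasonable sampling interval, and dosing continues into that window. Buprenorphine slows gut transit, and burns can reduce renal clearance, both of which affect serum FITC-dextran. But analgesia and fluids are shared across the comparison, and the uninfected groups given inhibitor would expose a direct drug effect on tracer handling. Milder sepsis could still improve clearance somewhat, though ileal TNF-α provides separate evidence about the gut. Pseudomonas makes fluorescent pyoverdine, but it is excited at much shorter wavelengths than fluorescein, so substantial interference in serum seems unlikely.

I also ask whether protection might simply reflect fewer bacteria. Unchanged growth in broth doesn't guarantee unchanged burden in an animal, since disarmed bacteria may spread less or be cleared more easily. The wound and spleen counts let her see this, and reduced leakiness through reduced spread would still answer her question. She is testing whether the inhibitor helps, which doesn't require proving a direct action on the epithelium. The burn-only groups also show how much leakage the infection adds.

I'm reasonably confident the study suits her aim. The risks I can identify are either matched between groups, small, or interpretable through measurements she already includes, and none seems likely to produce a misleading answer. I would go ahead as planned.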